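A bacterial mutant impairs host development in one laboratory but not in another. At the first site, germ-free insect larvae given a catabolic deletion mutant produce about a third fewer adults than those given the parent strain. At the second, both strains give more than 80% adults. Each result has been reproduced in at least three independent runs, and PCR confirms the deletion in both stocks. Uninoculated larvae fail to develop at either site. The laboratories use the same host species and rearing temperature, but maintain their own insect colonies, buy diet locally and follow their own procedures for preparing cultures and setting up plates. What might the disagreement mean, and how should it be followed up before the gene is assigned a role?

Most likely both results are right, and the gene matters only under conditions that one laboratory happens to supply. Inoculum and diet are my two main suspects.

The second site may simply add more bacteria. A heavy dose grown in rich broth probably delivers ready-made nutrients, as does carried-over broth, whereas a small inoculum must build its biomass from the larval diet. In Aedes aegypti, a heavy dose can hide the effect of E. coli fatty acid breakdown mutants, even though they grow and colonise normally. Whether that holds for this host and pathway needs testing.

Diet matters because a catabolic gene is needed when its substrate is an important resource, or harmful if it accumulates. The second site's food may offer alternative nutrients that let the mutant grow normally or meet the larva's needs directly. Volume per larva and feeding schedule have similar effects. Less likely are differences between the insect colonies, or a second mutation in one bacterial stock, which PCR across the deletion would miss.

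Start by exchanging detailed protocols, plated starting doses, diets and both pairs of strains. At each site, test parent and mutant from one shared stock on both diets, at low and high washed doses, such as 10^3 and 10^8 CFU/mL in an aquatic system. Raise the low dose if the parent cannot reliably support development. Include each site's usual setup and uninoculated controls, and use at least three independent runs scored blind. Count viable bacteria in the medium and larvae at the start and over the following days, checking for contaminants too. Record development time as well as adult yield, since a delay can look like a loss if one site stops scoring earlier. If neither diet nor dose moves the effect, compare the stocks side by side and sequence them, then swap eggs.

Once the defect can be switched on and off, complement the deletion and test an independently made mutant, to exclude effects on neighbouring genes and secondary mutations. If the mutant is scarcer, the gene may act through bacterial growth or colonisation, though rescue by a heavy dose would not prove this, since it also adds nutrients. A defect at matched numbers suggests a metabolic effect on the host, testable by adding the suspected product or varying the substrate. Until then, report only that the deletion impairs development under the first site's conditions, stating the dose and diet.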